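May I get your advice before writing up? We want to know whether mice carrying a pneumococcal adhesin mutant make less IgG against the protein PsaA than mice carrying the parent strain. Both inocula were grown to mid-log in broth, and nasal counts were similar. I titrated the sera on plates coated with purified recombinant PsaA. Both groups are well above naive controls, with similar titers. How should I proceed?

Carriage sera are commonly tested on broth lysate, which can hide differences because it underrepresents antigens made in biofilms. A null result there calls for retesting with biofilm lysate from a good biofilm former. Your wells, though, contain purified PsaA, so culture conditions do not determine how much target is present. Proceed with the standard analysis. Compare log titers and give the ratio of geometric means with its confidence interval. If that interval includes one, report that you detected no difference in anti-PsaA IgG, keeping the claim to that protein.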